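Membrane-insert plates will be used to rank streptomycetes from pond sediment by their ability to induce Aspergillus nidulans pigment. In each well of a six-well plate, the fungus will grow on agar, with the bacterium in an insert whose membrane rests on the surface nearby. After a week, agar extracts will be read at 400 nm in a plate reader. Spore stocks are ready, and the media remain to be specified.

The base agar will contain buffer salts but no added carbon or nitrogen. The fungus will spread thinly from one small minimal-agar plug, and the bacterium will have its own M79 plug inside the insert. Filling wells with minimal agar would produce dense mycelium that barely responds, possibly because each cell is underdosed, and a plate reader cannot recover pigment that was never made. We will extract equal areas of thin growth and compare them with fungus-only wells. As this format is unproven, a known inducing strain will be tested before any ranking.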